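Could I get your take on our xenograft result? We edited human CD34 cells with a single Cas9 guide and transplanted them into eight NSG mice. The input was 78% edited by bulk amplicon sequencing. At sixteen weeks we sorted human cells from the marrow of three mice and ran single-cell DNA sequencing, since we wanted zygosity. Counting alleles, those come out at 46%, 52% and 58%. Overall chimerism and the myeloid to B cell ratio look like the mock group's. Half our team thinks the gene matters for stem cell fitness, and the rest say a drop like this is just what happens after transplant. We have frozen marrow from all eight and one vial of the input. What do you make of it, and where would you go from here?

First make sure the drop is real, because you measured the input and marrow with different assays. Short single-cell amplicons can undercount deletions over roughly 40 bp even with intact primer sites. Check your input reads. If those deletions are rare, this is unlikely, but if they make up a third of edited reads, scoring them as unedited could turn 78% into 52%.

If it's real, my best bet is that the long-term repopulating cells were less well edited, or tolerated cutting less well, than the progenitors that make up most of your input. But the fall is substantial, and indels at neutral sites often hold up better, so a fitness effect remains plausible. Normal chimerism and lineage ratios don't settle it, because unedited cells can fill the space.

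I'd start with bulk amplicon sequencing on marrow from all eight mice, using human-specific primers, ideally those used for the input. If bulk finds long deletions that the single-cell calls lack in the same three mice, suspect the assay and its zygosity calls. Then compare the indel spectra with your existing input reads. Assuming the guide cuts coding sequence, look at frameshifts as a share of edited alleles. A consistent fall relative to in-frame changes suggests selection against gene loss, while equal loss favors a general effect, provided the in-frame alleles retain function. Bear in mind that stem cells favor small end-joining indels over microhomology deletions, so the spectrum can shift without selection. Treat each mouse as one replicate, since a few clones can dominate a graft.

If the assays agree, your single-cell data offer a second test. Selective loss of cells with two disruptive alleles, while cells with two edits including an in-frame allele persist, would implicate the gene. More wild-type cells with an otherwise similar mix would suggest poorly edited stem cells. That comparison really needs the input's zygosity, which you can't infer from 78%, so I'd then spend the vial on a single-cell run. If numbers allow, sort a few thousand CD34-positive, CD90-positive, CD45RA-negative cells from the same thaw for bulk sequencing. Editing near 50% there would largely explain the drop. If the vial was frozen soon after electroporation, culture it to match the original sampling time first.

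If it remains ambiguous, or you want to publish a fitness claim, transplant again with two independent guides and a neutral cutting control such as AAVS1, ideally using two or three donors. That control measures the cost of cutting itself, which your mock group can't.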